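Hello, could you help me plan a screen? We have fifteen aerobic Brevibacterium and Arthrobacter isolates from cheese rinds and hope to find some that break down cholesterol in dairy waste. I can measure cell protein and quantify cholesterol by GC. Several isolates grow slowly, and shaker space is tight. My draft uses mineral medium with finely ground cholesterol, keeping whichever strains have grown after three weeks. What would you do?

Use your powder flasks as the first round, but discard nothing on that basis. Even related bacteria can need cholesterol presented differently. Some take it unaided, some need methyl-β-cyclodextrin, some need tyloxapol and some accept either. Switching everyone to a single additive could still lose good candidates.

First, find a substrate each isolate grows on, and use it to check how much of each carrier the isolate tolerates. Reasonable opening ranges are 0.5–1.5% for the cyclodextrin and 0.05–0.5% for tyloxapol.

Second, run your carrier-free round at 0.5–1 mM cholesterol. Reproducible positives need no other formulation, which saves space.

Third, and most importantly, put every negative through two more conditions, one with each carrier. Do this before considering inducers or absent genes, even if the isolate is known to grow on another steroid without help.

Fourth, accompany every condition with two controls containing the same carrier level. One has cells but no cholesterol, and its protein is subtracted from the test value to give net growth. The other has cholesterol but no cells. Divide the cholesterol left in the culture by that in this control, then subtract the ratio from one to get the fraction removed. Extract the whole flask so that particles and cell-bound material are counted, and watch for product peaks.

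Fifth, give the remaining negatives their known growth substrate along with cholesterol, again in all three formulations. Your slow growers might need food and a carrier together.

Finally, note the conditions beside each outcome. Claim growth on cholesterol alone only where protein rises and cholesterol falls without the supplement. Keep complete removal without proven growth separate from conversion into products that accumulate, since that matters for waste treatment. Describe the others as not detected under the conditions tried.

Carrier preferences have been examined in few strains, so only your retests will show how common they are in rind bacteria. Isolates lacking the enzymes will stay negative however you deliver the cholesterol.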